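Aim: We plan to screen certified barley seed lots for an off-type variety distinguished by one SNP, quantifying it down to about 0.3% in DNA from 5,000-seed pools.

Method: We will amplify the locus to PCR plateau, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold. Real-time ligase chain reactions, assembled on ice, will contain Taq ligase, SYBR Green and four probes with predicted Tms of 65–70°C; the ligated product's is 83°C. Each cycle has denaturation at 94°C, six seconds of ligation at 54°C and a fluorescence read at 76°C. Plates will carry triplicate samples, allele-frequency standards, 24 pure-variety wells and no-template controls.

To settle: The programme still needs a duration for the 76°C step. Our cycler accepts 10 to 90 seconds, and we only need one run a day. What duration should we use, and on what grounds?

The read at 76°C is there to melt unligated probe duplexes while the ligated product, with its Tm of 83°C, stays paired and binds SYBR Green. Short duplexes melt very quickly once the well reaches temperature, and dye binding is also fast. Newly ligated strands are already paired with their templates, so we need not wait for them to find partners.

We do carry some PCR material into this step. A thermostable polymerase can survive the cleanup and would be active at 76°C, but the phosphatase has destroyed its nucleotides, the exonuclease has removed the primers, and everything is diluted 200-fold. Probe extension is therefore unlikely. Heat inactivation and dilution should likewise protect the probes and their phosphates from the cleanup enzymes.

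The unligated probes, however, remain in the well with a ligase that is still active at 76°C. Their Tms are only predicted midpoints, and SYBR Green and stacking between adjacent probes can stabilize binding. A small fraction could keep settling on templates and being joined during the read. We should therefore think of the hold as possible extra ligation time. Even ten seconds exceeds our six-second ligation step, and ninety is fifteen times as long.

That extra ligation would not necessarily be harmful. Mismatched probes should bind very poorly at this temperature, and the probe duplexes that permit template-independent blunt joining should be mostly melted. Still, any wrong product becomes a perfect template in later cycles, and at 0.3% we have little room for background. The standards would share that background, but calibration cannot restore lost separation from the pure-variety wells. We can't say that a long hold would measurably hurt, only that it offers some risk and little expected benefit. Having all day for the run doesn't change that.

We will use ten seconds for every plate, on the grounds that it should be enough to melt the probes and take the reading while allowing the least unplanned ligation. We are fairly confident in that choice, and the standards and 24 pure-variety wells already planned will show whether we resolve 0.3%.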